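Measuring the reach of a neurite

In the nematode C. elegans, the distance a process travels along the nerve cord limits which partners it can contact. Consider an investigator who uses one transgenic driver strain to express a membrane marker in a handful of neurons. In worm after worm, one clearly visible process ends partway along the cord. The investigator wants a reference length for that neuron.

Most people would first measure more worms and take the mean. That improves precision, but if the driver impairs outgrowth, it gives a precise length for an abnormal cell, however bright. Instead, check whether the strain's other identified neurons are shorter than in other strains. Then measure the target with an unrelated driver and the same marker, or in electron micrographs of another genotype, identifying it by soma and route. Use the independently supported length. Without one, label the value strain-specific and possibly too low. Evidence for this effect is sparse and comes from flies.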